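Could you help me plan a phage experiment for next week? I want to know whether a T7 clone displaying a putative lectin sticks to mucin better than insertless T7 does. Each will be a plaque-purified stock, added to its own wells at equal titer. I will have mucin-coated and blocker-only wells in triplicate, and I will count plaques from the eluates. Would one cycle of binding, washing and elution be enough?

Yes. Long selections matter when a rare clone must become common enough to pick. A fucose binder at one in 10⁸, for example, needs six or more rounds on mucin to reach about 10%, so three or four would probably miss it. Your stocks are pure and go into separate wells, so nothing has to be enriched. Bind, wash, elute and titer, then divide output by input for each well. Compare the clone's recovery with that of insertless phage on both surfaces. Go ahead with the single cycle.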